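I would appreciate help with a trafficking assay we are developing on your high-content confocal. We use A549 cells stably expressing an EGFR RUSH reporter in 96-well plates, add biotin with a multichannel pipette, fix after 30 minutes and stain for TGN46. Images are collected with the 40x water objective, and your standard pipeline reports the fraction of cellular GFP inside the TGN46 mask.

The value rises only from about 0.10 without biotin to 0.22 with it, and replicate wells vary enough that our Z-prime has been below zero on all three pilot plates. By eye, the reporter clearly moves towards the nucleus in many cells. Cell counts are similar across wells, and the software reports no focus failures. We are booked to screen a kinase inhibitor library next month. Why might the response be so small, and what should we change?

The likeliest explanation is that 30 minutes catches much of the reporter before it reaches the TGN. EGFR in the ERGIC or early Golgi would look perinuclear but fall partly outside a tight TGN46 mask, and sampling while the signal is still rising magnifies timing differences between wells.

Start by overlaying the masks on your existing images and examining the values for individual cells. That should help separate these possibilities:

- If GFP accumulates beside the mask, the timing or mask is wrong. Try dilating it by about 1 µm, or use GM130. Subtract background too, since it inflates total cellular GFP and compresses the response.
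- If only some cells respond, expression is probably uneven or too high. Gate on moderate GFP intensity and report the percentage of responders. Sort the line if necessary, starting now to allow for expansion.
- If values follow pipetting order or plate edges, suspect timing and temperature. Add prewarmed biotin to 40 µM final from a 2x solution, work on a 37°C block, and fix in the same order and at the same pace.
- If untreated cells already show Golgi or surface GFP, biotin in the medium may be releasing the reporter. F-12K and RPMI both contain it, so try DMEM with dialysed serum.

Next, run one plate fixed at 0, 15, 30, 45, 60 and 90 minutes, staggering biotin additions so that all wells are fixed together. Stain for both GM130 and TGN46, analyse at least 500 cells per well, and compare the current readout with the ratio of mean Golgi GFP to that in the surrounding cytoplasm.

Then test the best condition on full plates at your screening DMSO concentration, with no-biotin and brefeldin A controls. Brefeldin A disrupts the Golgi mask, as some library compounds will, so also measure perinuclear GFP concentration independently. I would want Z-prime consistently around 0.4 to 0.5 or better before screening, and would otherwise move the booking.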